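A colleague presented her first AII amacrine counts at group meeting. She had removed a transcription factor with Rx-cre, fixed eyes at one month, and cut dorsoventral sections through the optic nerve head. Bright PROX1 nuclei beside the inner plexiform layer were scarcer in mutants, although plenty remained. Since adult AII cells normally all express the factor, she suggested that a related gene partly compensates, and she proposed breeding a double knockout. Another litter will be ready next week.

Recount in fully deleted retina, and stain the remaining AII cells for the factor, before breeding anything. Rx-cre can give complete recombination nasally and mosaic recombination elsewhere, so her sections probably missed the most informative tissue. When a gene acts cell-autonomously, the measured loss is about the true loss multiplied by the recombined fraction. Escaped cells can therefore look just like compensation.

She should handle the next litter as follows.

1. Place an orientation mark on each eye while it is still in the orbit, and write down its side. Both are needed to find nasal retina.
2. Stain oriented wholemounts for the factor, adding a Cre reporter if available. Outline the deleted territory without consulting AII numbers. The nasal pattern rests on qualitative evidence from a single colony, so her own map takes priority.
3. Embed one eye per animal for nasotemporal cutting, and keep sections through or close to the nerve head. The main comparison is fully deleted nasal retina against control nasal retina at the same eccentricity. Temporal results should be shown separately.
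4. Flatten the other eye for totals. Count one central and one peripheral field of about 0.045 mm² in each quadrant, and multiply mean density by retinal area. Keep the quadrant values, because the total blends deleted and mosaic tissue.
5. Continue scoring AII cells specifically, since a general amacrine stain could hide their loss, and verify the deficit with a second AII marker. Assess indirect losses of other types in all quadrants, as these need not track local deletion.
6. Co-stain for PROX1 and the factor, which she can also try today on spare slides.

If the survivors all contain the factor, escape from Cre explains them. If many lack it, AII cells can persist without the protein, and compensation becomes worth testing.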